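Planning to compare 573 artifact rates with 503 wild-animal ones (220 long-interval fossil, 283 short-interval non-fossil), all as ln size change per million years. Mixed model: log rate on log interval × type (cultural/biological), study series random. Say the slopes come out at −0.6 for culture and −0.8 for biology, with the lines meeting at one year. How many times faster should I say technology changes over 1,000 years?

The ratio depends on what each processing step does to the two sets of rates. Taking ln size change removes the measurement units, and expressing it per million years multiplies both sets by a constant that cancels. Dividing by interval also puts time on both axes, which produces negative slopes even from trendless fluctuation. That limits what either slope says about mechanism, but at a matched interval the divisor cancels, leaving a ratio of net proportional changes.

Pooling fossil and non-fossil data has a side effect too, since an offset between the clusters could tilt the biological line. To erase the cultural advantage, however, the line would have to underestimate biological rates at 1,000 years about fourfold. With the one-year meeting point held fixed, an illustrative slope error of 0.05 would only move the ratio to about 2.8 or 5.6. Both clusters are well populated, the series random effect absorbs some differences between studies, and 1,000 years should lie between the typical short and long intervals, so the prediction is anchored on both sides. Nothing given suggests a fourfold distortion.

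The slopes differ by −0.6 − (−0.8) = 0.2, and the ratio is one at one year. At 1,000 years it is therefore (1,000/1)^0.2 = 10^0.6, or 3.98.

Technology can be said to change about four times faster over 1,000-year intervals, meaning the fitted net proportional size change in the sampled artifacts relative to that in the sampled wild animals.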